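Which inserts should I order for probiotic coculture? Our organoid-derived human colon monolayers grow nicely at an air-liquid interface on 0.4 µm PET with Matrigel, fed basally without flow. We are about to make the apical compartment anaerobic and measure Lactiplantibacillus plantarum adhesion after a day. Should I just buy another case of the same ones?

Most people would reorder, but sheets that flourish on those inserts in air can largely die or detach during anaerobic coculture, even with probiotics. Switching to 8 µm pores alone also fails, because the cells never become confluent.

Use 8 µm PET with a bonded collagen film. Treat it with plasma, aminosilane, and glutaraldehyde, gel neutralized collagen I on top, and dry it to roughly 5 µm. Rinse, mount, disinfect, and apply Matrigel. This is not widely validated, so compare full-membrane coverage on both supports after your actual bacterial exposure.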